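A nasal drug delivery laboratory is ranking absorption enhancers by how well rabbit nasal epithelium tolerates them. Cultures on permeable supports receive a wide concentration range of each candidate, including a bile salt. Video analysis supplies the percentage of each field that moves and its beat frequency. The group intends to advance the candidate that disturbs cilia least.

Establish survival in each filmed culture before fitting either video measurement. The need follows from how the signal is built.

A pixel's fluctuation is the sum of attached cilia beating, other movement and noise. Active area counts pixels with enough fluctuation, and frequency describes its rhythm. As tissue dies, the first contribution shrinks, but the second may grow, possibly through loose cells. Both outputs can then rise, so an area filter could favor the most destructive enhancer.

Resazurin supplies evidence independent of motion: viability = 100 × (sample − blank)/(vehicle − blank), using controls from the same animal and run. Because stress also alters metabolism, require confirmation of low viability from high lactate dehydrogenase release, barrier collapse or histological cell loss. Resistance alone cannot decide, since enhancers can open junctions in living tissue.

Cultures meeting both conditions are reported as cytotoxic and enter neither curve. Low area in survivors stays, because it reflects impairment. The rule is unvalidated in rabbit tissue, so test a 50% cutoff against pilot sections, fix it, and see whether the ranking holds at 30% and 70%.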